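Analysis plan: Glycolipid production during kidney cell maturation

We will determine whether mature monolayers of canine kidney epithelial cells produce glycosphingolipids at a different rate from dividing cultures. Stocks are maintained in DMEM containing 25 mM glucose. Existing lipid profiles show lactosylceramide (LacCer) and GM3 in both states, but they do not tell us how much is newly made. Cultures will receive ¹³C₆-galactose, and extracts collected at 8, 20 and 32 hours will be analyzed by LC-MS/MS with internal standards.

The labeled signals arise when galactose enters the UDP-galactose pool and cells build lipids from it. Their size depends on both precursor enrichment and synthesis rate, so withdrawing glucose to enrich the precursor can backfire. Human fibroblasts reportedly label much less in low-glucose or glucose-free medium. Our default will therefore be 25 mM glucose with 2.5 mM tracer and no starvation.

That evidence is qualitative and concerns another cell type. We will first label our cells for 24 hours at 0, 5 and 25 mM glucose with constant tracer, comparing both labeled fraction and labeled amount per milligram of protein. Extracts from restricted wells may be weak and will not be diluted beforehand.

Epimerization also carries label into UDP-glucose. We will acquire singly charged LacCer and GM3 at +6.02 and +12.04, sum both forms, and check whether M+12 predominates as it does in fibroblasts.

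After confirming that labeled product rises over time, we will compare the culture states at matched harvests. Without precursor enrichment measurements, we will report relative incorporation.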